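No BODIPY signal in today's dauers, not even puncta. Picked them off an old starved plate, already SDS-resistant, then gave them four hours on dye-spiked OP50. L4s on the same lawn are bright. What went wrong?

Your dauers almost certainly never ate the dye. Their mouths are plugged and they don't pump, which, along with the tough cuticle, is also why they survive SDS. Food triggers recovery, but pumping takes a few hours to resume, so four hours allows little or no uptake. The bright L4s show that the dye and lawn are fine. A longer incubation would only label recovering larvae.

The fix depends on what you want to measure:

- For fat stores in these dauers, I'd fix and stain. Wash them off the starved plate, fix in 1 to 2% paraformaldehyde for about 30 minutes, and freeze and thaw three times to crack the cuticle. Wash, stain with 1 µg/ml BODIPY 493/503 for an hour in the dark, then wash and image that day. Include L4s as a staining control.
- For live dauers, load the dye while they are still feeding. Hatch eggs on C1-BODIPY-C12 lawns, at about 1 µM in the plate, and let the plate crowd and starve in the dark. For better synchrony, use dauer pheromone, or daf-2(e1370) at 25°C for about three days if the genotype suits your question. Select with 1% SDS for 30 minutes and wash well.
- If fixed BODIPY staining is patchy, fall back on Oil Red O after 60% isopropanol. It gives a good view of overall stores, though it is poor for sizing droplets.

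To confirm the cause, watch the pharynx in a few of today's animals, where you should see little or no pumping. Leave some on the dye lawn overnight too, and they should light up as they resume development.

Next time, use dauers of a known, matched age, because they burn through their fat and those from an old plate will vary a lot. Also image an unstained batch at the same settings, since gut granules autofluoresce and fed BODIPY labels them as well as droplets.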